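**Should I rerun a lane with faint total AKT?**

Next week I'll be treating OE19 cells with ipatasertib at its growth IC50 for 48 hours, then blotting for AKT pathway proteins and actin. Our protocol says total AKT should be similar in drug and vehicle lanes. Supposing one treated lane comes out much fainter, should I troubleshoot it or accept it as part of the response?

The detail that matters is OE19 with ipatasertib: at that dose and duration, total AKT stays unchanged in this line. Long exposure to an ATP-competitive inhibitor does reduce the band in certain settings, such as gallbladder cancer cells given 25–50 µM capivasertib for a day, and rejecting faint lanes there can waste good samples. Your conditions give you no reason to make that allowance.

Keep your protocol. If a lane is faint, check its actin, the protein concentration and the transfer, correct the fault, and rerun it.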